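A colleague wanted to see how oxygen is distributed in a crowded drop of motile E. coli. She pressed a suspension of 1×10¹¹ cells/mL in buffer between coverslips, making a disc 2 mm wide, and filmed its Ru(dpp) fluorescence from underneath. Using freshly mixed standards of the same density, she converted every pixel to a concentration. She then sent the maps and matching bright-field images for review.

The centres of these maps need redoing. In a drop this wide and crowded, central cells exhaust their oxygen, stop swimming and sink. The sediment dims the dye, and dimness converts to oxygen that is not there. Mixed standards contain no sediment, so matching their density does not reliably help. Outline the dense core in every bright-field frame, because its boundary moves, and confirm at high magnification that its cells are immotile. Mask it, label it "inferred anoxic", and calculate concentrations only in the surrounding ring of swimmers.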